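A hasty reader of a Congo red assay credits all the dye lost from a centrifuged culture to bacterial polysaccharide. Yet gentamicin, added to maintain plasmids, can precipitate the dye, probably because their charges are opposite. The liquid pales either way, and the bacteria seem more productive than they are.

Ordinary qPCR invites a similar mistake. In the mouse thymus, it can detect a supposedly restricted transgene in several unexpected cell types, possibly because RNA from the noncoding strand gives the same product as the message. In each assay, more than one route can lead to the same reading.

Consider a worked case from protein storage.

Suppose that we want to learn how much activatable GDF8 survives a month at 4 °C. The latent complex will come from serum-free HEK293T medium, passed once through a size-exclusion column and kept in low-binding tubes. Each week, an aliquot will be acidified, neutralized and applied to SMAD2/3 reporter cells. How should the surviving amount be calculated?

Several routes lead to this reading as well. The column leaves host proteins in the sample, and the reporter responds to TGFβ and activins, much as PCR accepts either strand. Acid, like gentamicin, is a routine addition that can create signal: it raises activity even in mock preparations, perhaps by releasing latent TGFβ. Surviving GDF8 would be overstated, and a durable background could disguise its decay.

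Gentamicin can simply be left out, but latent GDF8 needs activating, so its signal must be identified. Silence before acid, a dose response and a good standard curve cannot do that. At each time point, treat the sample, an identically purified empty-vector mock and buffer at pH 2.5 for one hour. Neutralize, and assay non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 antagonist. Convert to mature GDF8 equivalents, subtract, and multiply by the dilution. Plot this GASP1-sensitive activity against time, checking that the resistant part resembles the mock. Confirm without acid on reporter cells transfected a day earlier with the activating protease TLL2.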